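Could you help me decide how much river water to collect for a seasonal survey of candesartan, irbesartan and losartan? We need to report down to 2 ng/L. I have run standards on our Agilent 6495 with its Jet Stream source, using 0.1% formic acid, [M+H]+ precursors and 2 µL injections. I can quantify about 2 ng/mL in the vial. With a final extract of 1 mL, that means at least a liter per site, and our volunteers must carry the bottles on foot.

Try 1 mM ammonium fluoride in place of formic acid before ordering bottles. Acid seems natural for protonated ions, but on this source fluoride can give most sartans about ten times the response. Your present limit could commit you to carrying far too much water.

1. Inject replicates of a 5 ng/mL standard with each additive, checking that the larger peaks remain linear. Flush thoroughly between eluents and widen the acquisition windows, since retention will shift.
2. Divide each drug's mean fluoride area by its mean formic acid area. The tenfold estimate rests on limited evidence, and an individual sartan may fall short.
3. Find the concentration at which the weaker transition has a signal-to-noise ratio of 10.
4. Calculate the minimum volume in liters as that limit in ng/mL × extract volume in mL / (2 ng/L × fractional recovery × fraction of signal retained in matrix).

If the limit reaches 0.2 ng/mL, you need 100 mL before allowing for losses. Measure recovery and suppression with spiked river samples and extracts, keep labeled surrogates, and size the bottles for the least detectable drug.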